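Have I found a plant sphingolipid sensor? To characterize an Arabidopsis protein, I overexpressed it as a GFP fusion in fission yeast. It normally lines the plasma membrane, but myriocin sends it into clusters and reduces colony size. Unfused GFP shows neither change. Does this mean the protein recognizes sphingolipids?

You cannot tell yet. In budding yeast, sphingolipid depletion can make ordinary GFP cluster and impair growth once it carries a plasma membrane anchor, although unfused GFP is untouched. That evidence may not transfer to fission yeast, so test it. Express GFP with a C-terminal Ras lipid anchor at your protein's level, checking that it lines the membrane harmlessly before treatment. Add myriocin, then compare clustering and, separately, each construct's treated-to-untreated growth ratio. Similar responses point to general trouble handling membrane-targeted proteins. Only a stronger response from yours would suggest anything specific.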